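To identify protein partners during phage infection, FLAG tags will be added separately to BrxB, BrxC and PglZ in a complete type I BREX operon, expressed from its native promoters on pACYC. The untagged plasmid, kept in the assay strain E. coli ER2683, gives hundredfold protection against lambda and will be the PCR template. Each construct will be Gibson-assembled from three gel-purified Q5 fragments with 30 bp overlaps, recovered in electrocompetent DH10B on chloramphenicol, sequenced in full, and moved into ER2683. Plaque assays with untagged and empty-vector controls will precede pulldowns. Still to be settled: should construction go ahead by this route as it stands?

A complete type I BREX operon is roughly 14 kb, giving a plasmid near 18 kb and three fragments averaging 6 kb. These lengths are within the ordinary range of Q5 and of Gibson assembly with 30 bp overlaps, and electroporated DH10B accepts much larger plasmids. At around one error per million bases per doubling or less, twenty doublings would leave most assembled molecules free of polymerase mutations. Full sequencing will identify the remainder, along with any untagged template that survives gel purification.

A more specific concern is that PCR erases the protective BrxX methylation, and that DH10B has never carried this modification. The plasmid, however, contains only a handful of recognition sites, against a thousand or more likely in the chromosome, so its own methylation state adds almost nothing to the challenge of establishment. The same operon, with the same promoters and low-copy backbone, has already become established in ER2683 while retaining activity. Does that success carry over to a different strain? No calculation of fragment length or polymerase fidelity can answer this, because those describe the molecules entering the cells, and the host determines which ones give colonies. The answer has to come from what has been found experimentally. Type I BREX assemblies put into DH10B are liable to come back with the operon inactivated in every clone, although they can be recovered intact in ER2683. This rests on little evidence, and harm to the host is only the presumed cause.

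Full sequencing would reveal such a failure as assorted disabling mutations, but would leave nothing to transfer. Avoiding that risk costs only a batch of competent cells and perhaps some transformation efficiency.

Construction should proceed with one change: each assembly should be electroporated directly into ER2683, the host already shown to maintain the active system. Several colonies per construct should be sequenced in full there, followed by the planned plaque assays.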